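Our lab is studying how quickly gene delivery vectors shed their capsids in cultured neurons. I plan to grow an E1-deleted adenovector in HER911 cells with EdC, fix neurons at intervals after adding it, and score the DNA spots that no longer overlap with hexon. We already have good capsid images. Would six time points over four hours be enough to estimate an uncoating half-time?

Fix the label before choosing time points. HER911 cells, like HEK293, replicate the vector without usefully incorporating EdC into its DNA, so your genomes would probably be invisible throughout. Grow it with up to 50 µM 5-vinyl-2′-deoxyuridine from 4 hours after infection until harvest. Stain fixed samples with fresh 50 µM acridine orange–6-methyl-tetrazine in PBS for 4 hours at 37°C, since this intercalating probe succeeds where ordinary tetrazines fail. Confirm labeling in your producer cells, then on particles against unlabeled controls, before using any neurons.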